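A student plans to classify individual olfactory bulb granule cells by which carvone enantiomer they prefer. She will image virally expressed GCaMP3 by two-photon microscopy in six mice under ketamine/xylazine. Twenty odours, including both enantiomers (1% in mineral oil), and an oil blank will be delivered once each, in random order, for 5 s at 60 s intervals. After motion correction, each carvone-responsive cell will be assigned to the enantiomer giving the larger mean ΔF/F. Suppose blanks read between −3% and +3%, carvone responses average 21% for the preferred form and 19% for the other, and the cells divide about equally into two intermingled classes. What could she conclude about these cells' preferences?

Imagine that her map of two classes later proves wrong, although the blanks were quiet and motion correction worked. Working backwards, the step those checks cannot see is the assignment. The blank shows that a response near 20% is real, but it doesn't show that the difference between two such responses is repeatable. With one presentation each, one enantiomer always wins, even in a cell that responds identically to both.

How much noise would produce her result? The preferred form is defined as the larger of the two readings, so its average must be higher. For equal true responses of 20%, independent trial noise with a standard deviation of about 1.8 percentage points gives averages of 21% for the winner and 19% for the loser. Her blanks suggest roughly 1 to 1.5 points already, and evoked responses usually vary more, as breathing and anaesthetic depth shift. Noise of the required size is therefore very likely. It would also split the cells about equally and scatter the two labels among one another, just as described.

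Presentation order could contribute too, since the second carvone might meet some adaptation. That would tend to push cells in one field towards the same label, however, so it is a weaker explanation for evenly intermingled classes.

She can conclude that these cells respond to both enantiomers at similar strength at this concentration. She cannot conclude that they have individual preferences or form two classes, although weak preferences remain possible. To find out, I would have her interleave roughly ten or more presentations of each enantiomer, assign preference using half the trials, and measure the signed difference in the other half against shuffled labels. Real preferences will keep their sign. If the classes are noise, as these numbers readily allow, agreement will be near 50% and the two-point gap will vanish.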